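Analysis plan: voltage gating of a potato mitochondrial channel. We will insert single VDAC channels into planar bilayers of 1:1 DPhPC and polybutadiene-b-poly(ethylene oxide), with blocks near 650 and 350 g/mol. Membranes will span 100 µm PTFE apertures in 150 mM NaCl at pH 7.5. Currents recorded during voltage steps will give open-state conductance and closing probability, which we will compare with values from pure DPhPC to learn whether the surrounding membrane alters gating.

Apertures for both groups will receive one drop of 4% v/v hexadecane in pentane, without silicone oil, and dry for about two minutes. Although hexadecane/silicone oil suits pure DPhPC, this hybrid leaks after that pretreatment, and the extra current could be misread as an effect of the polymer. Hexadecane alone seals both membranes. We will measure leak and capacitance before adding protein. Only membranes with a leak below 0.1 nS and a capacitance that excludes an oil plug will enter the gating analysis.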